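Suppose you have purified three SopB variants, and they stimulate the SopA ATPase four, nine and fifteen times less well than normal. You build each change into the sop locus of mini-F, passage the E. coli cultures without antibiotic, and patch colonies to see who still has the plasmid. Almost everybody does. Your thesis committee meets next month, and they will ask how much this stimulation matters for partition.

Don't tell them it is dispensable. Genes expressed beside their centromere can hide serious defects, even with a constitutive promoter. Move each whole operon onto a compatible low-copy vector, and follow a test plasmid carrying sopC without partition genes or killing systems. Tune expression until wild type stabilizes it fully, then measure loss, selecting only for the supplier. Barely visible differences can become hundreds-fold, though few alleles have been examined this way. Show your committee both layouts. The original tells them what the natural system tolerates, and the separated one ranks your variants.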